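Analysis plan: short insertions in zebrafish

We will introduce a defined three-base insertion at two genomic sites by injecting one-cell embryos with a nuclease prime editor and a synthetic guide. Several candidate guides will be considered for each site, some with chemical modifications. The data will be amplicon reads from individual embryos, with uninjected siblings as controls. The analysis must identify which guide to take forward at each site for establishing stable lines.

The primary endpoint will be yield, because it reflects how much of the intended allele an embryo contains.

**Designs.** The lead candidate will be a pegRNA with a short homology arm. We expect it to give several times more exact insertions than an armless springRNA, probably because annealing specifies a junction that end joining often repairs imprecisely. Its scaffold will be followed by a homology template of about 13 nt, the reverse complement of the insert, and a 10–13 nt primer-binding site. The homology template and primer-binding site will be reverse complements of the PAM-containing strand immediately downstream and upstream of the cut, respectively.

**Pilot.** We will inject end-protected guides with editor mRNA, which tends to cause fewer indels than ribonucleoprotein at this insert size. Embryos will develop at 32°C, and about ten per design will be sequenced individually.

**Scoring.** Each read will be classified as exact, imprecise insertion, indel only or unedited. Insertions containing copied scaffold count as imprecise. For each embryo, we will calculate:

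- Yield = exact reads / all reads.
- Precision = exact reads / all edited reads.

**Decision.** Guide choice and animal numbers will follow yield. Ranking by precision could reward a guide that simply edits less. In particular, an abasic spacer between scaffold and template suppresses scaffold copying and can raise precision without adding exact alleles. Although it improves exact insertion in cultured human cells, no such gain has been established in embryos. Forecasts for spacer-containing guides will therefore assume unchanged yield, with no credit for scaffold reads eliminated.

**Limits and confirmation.** The evidence covers few loci and leaves room for a modest spacer benefit, so we will report each site separately and show every embryo's value. Germline transmission will be measured independently by outcrossing adults and sequencing their offspring.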